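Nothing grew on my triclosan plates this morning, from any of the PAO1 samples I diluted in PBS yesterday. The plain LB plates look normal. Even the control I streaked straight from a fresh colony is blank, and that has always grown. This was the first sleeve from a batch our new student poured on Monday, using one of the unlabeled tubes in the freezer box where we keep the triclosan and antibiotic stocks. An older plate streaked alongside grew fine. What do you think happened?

Most likely the student picked up an antibiotic instead of triclosan. PAO1 is so resistant to triclosan that even a sizeable overdose shouldn't leave a heavy streak blank, whereas gentamicin, tobramycin or ciprofloxacin easily could. Growth on LB and the older plate clears your cells, and the blank streak never touched PBS. A major error in the base medium, or far too much solvent, is a distant second.

Set the whole batch aside and ask the student which tube and volume they used. Triclosan is usually dissolved in ethanol, which stays liquid at −20 °C, so a tube that needed thawing points to the wrong stock, unless yours is in DMSO. If you want confirmation, put 10 µL on a paper disc on a PAO1 lawn, beside known triclosan and solvent alone. A clear zone around only the suspect disc would settle it.

I'd repour today with a fresh, labeled stock at 25 mg/mL in ethanol, adding 1 mL per liter of agar cooled to about 55 °C for the usual 25 µg/mL. Pour a few plates before adding it, so that if both sets fail you know to remake the base. Check that PAO1 grows and a lab E. coli doesn't, and discard the unlabeled tubes.

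If the samples were pure PAO1, your LB counts may be all you need. Otherwise, replate today on any older plates, bearing in mind that counts may have shifted overnight. Make the new dilutions in LB broth and plate promptly, since time in PBS can lower P. aeruginosa counts even on correctly made LB-triclosan agar. For samples already sitting in PBS, use Vogel-Bonner minimal agar without triclosan if you have it.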